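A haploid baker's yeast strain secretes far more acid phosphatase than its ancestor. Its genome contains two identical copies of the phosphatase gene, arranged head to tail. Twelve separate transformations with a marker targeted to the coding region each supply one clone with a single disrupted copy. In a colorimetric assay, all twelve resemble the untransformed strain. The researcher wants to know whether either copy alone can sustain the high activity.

A clone reaches the assay only after integration, survival and selection. Matching target sequences do not ensure that this whole process treats both positions equally. Let q be the share of recovered clones disrupted in a given copy. The chance of missing that copy in n independent clones is (1 − q)^n.

For twelve clones, this is 1 in 4,096 if q is one half, but about 89% if q is 0.01. Twelve unchanged clones are thus expected both when either copy suffices and when the important copy is rarely hit. The enzyme readings cannot tell you which applies.

It follows that position must be measured. Pair a primer beyond the marker's insertion site with one outside the repeated segment, then with one spanning the junction. Identify the enlarged product in each clone and verify that the duplication persists. How skewed recovery is in this yeast is unknown until you do so.

If one copy has no hits, solving (1 − q)^12 = 0.05 bounds its share at 22%, with zero still possible. Switch to trying position-specific arms, and compare the copies' upstream regions using reporters. Reporters can implicate the untouched copy, but necessity requires its disruption.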